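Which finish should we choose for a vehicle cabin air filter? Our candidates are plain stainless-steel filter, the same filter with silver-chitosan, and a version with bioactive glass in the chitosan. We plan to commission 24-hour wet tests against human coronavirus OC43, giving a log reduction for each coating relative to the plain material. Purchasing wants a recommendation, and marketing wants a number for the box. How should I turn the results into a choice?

Most people would rank the reductions and dismiss anything near zero as inactive. But plain filter already cuts recoverable OC43 by about 4.5 log during a wet day, against less than 1 log on plastic. A score of zero means matching a surface that leaves very little virus. In all likelihood, both coatings have some wet activity that this ranking would miss.

Ask the lab to run sterile plastic Petri dishes alongside 5 × 5 cm pieces of every candidate, all in triplicate. Each gets 400 µL of virus at 10⁸ focus-forming units/mL beneath 4 × 4 cm film, for 24 hours at 25 °C and over 90% humidity. Additional plain pieces should be recovered immediately.

Request four differences in mean log₁₀ titre per cm²:

- Immediate recovery minus plastic shows natural decay.
- Plastic minus plain shows what the steel does.
- Plain minus coated shows what the coating adds, and is the standard result.
- Plastic minus coated shows what the complete filter does, and must be labelled as departing from ISO 21702.

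Don't let marketing assign the last number to the finish. A coated filter can look excellent against plastic while being worse than the plain one.

If plain steel comes out far below plastic, a drying test is worth trying. The lab leaves 75 µL of the same stock on 2.5 × 2.5 cm squares for 3 hours at room temperature in a safety cabinet, then recovers it with four 500 µL washes of medium. Both coating types beat steel by roughly 2 log that way. Steel might do nothing during drying, so have them check it against plastic here too.

Keep the claims narrow. A drying advantage establishes no wet advantage, and influenza A, rhinovirus and adenovirus lose only about 1 log on wet plain filter. Pay for a finish only if it beats plain steel under the exposure you intend to claim, and otherwise choose plain.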